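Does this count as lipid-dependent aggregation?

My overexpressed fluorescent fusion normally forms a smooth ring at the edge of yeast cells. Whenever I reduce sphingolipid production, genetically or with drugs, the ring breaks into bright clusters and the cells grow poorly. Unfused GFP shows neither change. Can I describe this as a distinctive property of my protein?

You cannot tell yet. Under those conditions, ordinary GFP can also cluster and become harmful if it is tethered to the plasma membrane. Unfused GFP never goes there, so it cannot reveal this.

Append the last nine residues of Ste18 or Ras2 to GFP's C terminus. Match your protein's expression, confirm a ring and healthy growth in unperturbed cells, and repeat every treatment. Compare clustering and proportional growth loss separately. Whatever the tethered GFP reproduces should be reported as general mishandling of membrane-targeted proteins. Only the remainder might be distinctive.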